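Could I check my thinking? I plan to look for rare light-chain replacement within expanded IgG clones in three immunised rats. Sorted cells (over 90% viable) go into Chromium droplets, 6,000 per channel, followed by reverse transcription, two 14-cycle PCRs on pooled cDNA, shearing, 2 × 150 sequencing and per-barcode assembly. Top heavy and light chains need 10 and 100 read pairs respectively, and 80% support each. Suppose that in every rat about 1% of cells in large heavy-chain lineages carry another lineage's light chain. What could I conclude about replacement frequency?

Imagine that the 1% proved false despite good viability, read depth and agreement between rats. The unchecked step would be the assumption that everything bearing one barcode came from one cell.

That can fail in the droplet. At this loading, roughly 3–5% of occupied droplets will hold two cells, and damaged cells release antibody RNA, especially transcript-rich plasmablasts. Your 80% rule removes balanced mixtures, but a foreign light chain can dominate when the resident one is poorly captured. It can also fail after pooling, because incomplete PCR products can prime on other antibody templates through shared sequence, joining one cell's barcode to another's variable region. Most such chimeras remain minorities, but an early one in a sparse barcode can pass, since 100 read pairs may represent a single molecule. Together these routes could readily produce around 1% mispairing, and they would recur in every rat.

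The identity of the light chain also matters. Real replacement creates a new rearrangement, so it should not reproduce another lineage's junction and somatic mutations. Borrowing does exactly that, particularly from abundant lineages.

You therefore could not conclude that replacement occurs at 1%. The likeliest reading is technical mispairing, with true replacement somewhere between zero and roughly that level among detectable events. Measure the background by mixing in cells with known pairs, require several independent UMIs per chain, and exclude light chains matching other lineages in the same channel. Credible candidates should form a heavy-chain subbranch sharing a distinct light chain, recovered in separately processed channels or plate-sorted single cells.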